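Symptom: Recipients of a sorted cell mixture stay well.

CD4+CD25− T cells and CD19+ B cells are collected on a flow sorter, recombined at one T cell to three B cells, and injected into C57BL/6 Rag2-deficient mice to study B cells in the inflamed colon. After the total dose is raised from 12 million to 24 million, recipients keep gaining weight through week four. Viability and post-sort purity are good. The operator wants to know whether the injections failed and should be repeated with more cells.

Recording this as failed engraftment could mistake active immune regulation for a technical fault, and adding cells could waste another cohort. The new mixture supplies 6 million T cells and 18 million B cells. A CD25-negative gate also admits CD25−Foxp3+ cells. With that many conventional T cells, these partners can rebuild regulatory T cells (Tregs), partly through conversion, although the mixing ratio never changed.

1. Stain an aliquot of the mixture for CD4, CD25, Foxp3 and CD19. Calculate each dose as viable total × subset fraction.
2. Suspect protection if about 6 million conventional CD4 cells accompany 10 million or more B cells and residual Foxp3+ cells. As little as about 1% of the CD4 population is enough for the last component.
3. Bleed the current mice to confirm that donor CD4 cells are present, and measure their Foxp3+ fraction. Expect something like 3–4% in disease and 8–9% in protection at day 28, treating both as loose guides.
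4. Examine colons now. Mice can gain weight and have plentiful total Tregs while severely inflamed, so only histology confirms protection.
5. Apply the main fix, which is to return to about 3 million CD4+CD25− cells, or 12 million of this mixture.
6. If you need the larger T cell dose, use reporter donors and gate out Foxp3+ cells. Monitor closely, because deaths can occur before week four. Omitting B cells also restores disease, but would defeat this experiment's purpose.
7. Run any revised mixture beside the original, with bleeds on days 14 and 28 and histology around day 28. Add congenic markers if you need to distinguish converted Tregs.

These thresholds rest on limited evidence and may vary with gut flora and sorting efficiency. Do not assume that an intermediate dose will cause disease without trying it.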